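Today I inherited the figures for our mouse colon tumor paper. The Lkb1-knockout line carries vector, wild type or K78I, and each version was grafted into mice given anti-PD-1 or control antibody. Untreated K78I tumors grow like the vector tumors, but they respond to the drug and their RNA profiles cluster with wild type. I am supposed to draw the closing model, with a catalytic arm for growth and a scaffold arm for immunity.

The scaffold arm assumes that K78I does no catalysis, and I cannot assume that. It reportedly has roughly 10% activity. If growth control needs a lot and the expression program needs little, I would get this same split from catalysis alone.

What I need is a D194A line with matched protein. That allele is inactive, and I expect its transcription to resemble the knockout. I will compare phospho-SIK across all four lines, alongside wild-type lysate diluted into knockout lysate to below 10%. Then I will score growth, drug response and log expression of LKB1-responsive genes separately as (mutant − vector)/(wild type − vector). Those scores are not enzyme activities, since responses can saturate.

The scaffold arm stays only if D194A also rescues. If it fails despite normal localization and partner binding, I will draw one kinase with two thresholds, marked as inferred. The evidence for that picture is less direct for anti-PD-1 response than for transcription, so D194A needs its own treatment groups. Meanwhile, my legend will call K78I hypomorphic and leave scaffolding unresolved.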